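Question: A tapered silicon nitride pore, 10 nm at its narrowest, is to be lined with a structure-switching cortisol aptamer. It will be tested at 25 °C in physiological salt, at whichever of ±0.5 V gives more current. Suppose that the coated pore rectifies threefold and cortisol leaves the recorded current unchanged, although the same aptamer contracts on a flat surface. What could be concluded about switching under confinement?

Model answer: The inference runs from an unchanged output to an unchanged structure, using only one of two inequivalent measuring conditions. Such reasoning fails when a structural change drives the output through opposing pathways, since a balance between them looks just like inactivity.

Contraction would pack the DNA's charge more densely, enhancing rectification and increasing the larger current. It would probably also reduce ion mobility in the layer, decreasing that current. In aptamer-lined glass nanopipettes, the high-current branch can stay almost flat despite binding. Whether the balance is as close for this pore and aptamer is unknown, but it is a reason to suspect a false negative. Claiming that confinement prevents switching would be unjustified.

The informative measurement is on the low-current branch, where denser charge and reduced permeability should both lower the current. Record complete sweeps in blank buffer and across a cortisol series, and compare the fractional changes at both polarities. Contraction should reduce the smaller current and strengthen rectification, whereas expansion should do the reverse. A scrambled-sequence pore should show neither. If a sequence-specific trend appears on the low branch, it supports switching inside the pore, and the sensor should be calibrated there.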